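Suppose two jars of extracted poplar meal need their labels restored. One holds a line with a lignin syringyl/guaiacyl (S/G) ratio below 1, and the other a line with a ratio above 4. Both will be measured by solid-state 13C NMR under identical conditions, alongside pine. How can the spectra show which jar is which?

Poplar's aromatic signal is the sum of S and G contributions, while pine supplies essentially G alone. Scaling pine by k to match poplar at 148 ppm therefore gives G ≈ k × pine and S ≈ poplar − k × pine. Dividing their areas estimates S/G.

This estimate runs about half the HSQC NMR value and blurs close samples, with results varying between labs, so numerical work calls for peak fitting and a local check. These jars, however, need only be told apart, and subtraction preserves so wide a gap. Subtract as usual, and give the high-S label to the jar with the larger ratio.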